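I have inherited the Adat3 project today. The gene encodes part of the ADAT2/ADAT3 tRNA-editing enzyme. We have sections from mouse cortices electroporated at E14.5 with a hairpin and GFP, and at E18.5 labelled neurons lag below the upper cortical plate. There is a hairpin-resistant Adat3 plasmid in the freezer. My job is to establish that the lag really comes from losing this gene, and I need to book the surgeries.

A rescue reports how much working enzyme I restore, and this enzyme takes two proteins. ADAT3 tends to aggregate when unpaired, and the neurons' own ADAT2 may be too scarce to stabilize what I add. The freezer plasmid could therefore fail even with a perfectly specific hairpin. That explanation is still an inference in neurons, so I will blot soluble and total ADAT3 expressed with and without ADAT2.

Above all, I need an Adat2 plasmid, with a promoter active in the same cells at the same stage. My groups will be a non-targeting control and the hairpin plus empty vector, ADAT3, ADAT2, or both. I will also express ADAT2 and the pair without the hairpin to catch overexpression effects.

With ADAT2 present, I will titrate ADAT3 to the lowest fully rescuing dose. I will keep the E18.5 harvest, since delayed neurons can catch up after birth.

If only the pair moves neurons from the knockdown pattern to the control pattern, I have support for specificity. Silencing Adat2 should then cause a similar lag.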